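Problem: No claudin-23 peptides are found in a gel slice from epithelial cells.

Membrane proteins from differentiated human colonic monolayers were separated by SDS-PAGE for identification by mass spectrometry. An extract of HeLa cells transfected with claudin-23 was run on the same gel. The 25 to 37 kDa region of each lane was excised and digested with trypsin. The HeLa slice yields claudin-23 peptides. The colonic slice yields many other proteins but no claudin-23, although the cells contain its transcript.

This pattern can arise when the slice is chosen from a transfected control and the native protein has migrated elsewhere. Claudins associate with each other, and SDS does not always separate them. Claudin-23 that runs at 32 kDa in HeLa cells can sit near 130 kDa when endogenous in T84 cells, in which case it never enters the digest. Loading more material and cutting the same slice will not recover it.

1. Grow the colonic cells with a non-silencing control and with two independent knockdowns, all to the same stage of differentiation.
2. Cut each entire lane, from about 15 to 250 kDa, into matching consecutive slices, and analyse them all.
3. Plot the intensity of peptides unique to claudin-23 against slice position.
4. Quantify the slices in which that signal drops with both knockdowns, however high they lie.
5. Record their mass range and how the samples were lysed, reduced and heated.

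Do not simply move the single cut to 130 kDa. That position has not been established across cell lines or preparations, and many native claudins do run as monomers.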